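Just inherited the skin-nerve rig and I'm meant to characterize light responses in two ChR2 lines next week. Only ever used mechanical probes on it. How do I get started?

Keep your usual preparation, find and classify units mechanically, then illuminate their receptive fields. Spend a day setting up the light and one practice preparation before collecting data.

1. Mount a 470 nm LED or 473 nm laser fiber on a micromanipulator, trigger it from your acquisition system and record the trigger. An LED is simpler, while a laser gives more intensity in a small spot. Wear suitable eye protection.
2. Measure power and spot size at a fixed working distance, aiming for a 1 to 2 mm spot and roughly 0.1 to 20 mW/mm². Keep the same side of the skin facing up for both lines.
3. Flash the bath with no unit active to identify artifacts. Keep light off the electrode and silver wires, and include a ChR2-negative preparation.
4. For each unit, measure conduction velocity electrically and record mechanical threshold and adaptation. In mouse, C fibers conduct below about 1.2 m/s and A-beta fibers above about 10 m/s.
5. Give 5 ms pulses at six or so increasing intensities, with five to ten repeats at least 10 seconds apart. Measure threshold, spike probability, latency and jitter. Try 50 ms pulses before calling a unit unresponsive.
6. At about twice threshold, deliver 20-pulse trains at 1, 2, 5, 10 and 20 Hz, going higher for A fibers, then a one-second step. Rest a minute between runs, because ChR2 desensitizes and C fibers slow with activity. If the recordings are meant to explain behavior, add a slow light ramp, since lines with similar withdrawal to pulses can differ under ramps, though their single units may not.
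7. Repeat the mechanical test to confirm that the unit is still healthy.

Overlay optical and mechanical spike waveforms to check that they belong to one unit, since light often recruits several. Mechanical searching also misses mechanically insensitive afferents, so add an electrical or light search if either line might label them, and log how each unit was found.

If nothing responds, check output at the fiber tip, then skin fluorescence, and try lighting the nerve trunk.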